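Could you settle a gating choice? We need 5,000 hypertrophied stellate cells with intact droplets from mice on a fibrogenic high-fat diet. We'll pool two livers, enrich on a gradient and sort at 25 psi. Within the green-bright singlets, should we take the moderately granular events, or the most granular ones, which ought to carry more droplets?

Your second option assumes that more signal means more of what you want. That can fail at the far end of an indirect measurement, where damaged material may score as highly as good material and still carry the identifying label.

With these cells, the highest side scatter yields mostly opaque cells with diffuse fluorescence and no discrete droplets. Injury in the sorter is one unconfirmed explanation. They pass as green, so you would believe that you had your 5,000 while holding perhaps a quarter of that.

Take the medium band, under a firm scatter ceiling. Use a linear side-scatter axis to separate the bands, preferably reading the 561 nm laser. Confirm the boundary by examining 100–200 test-sorted cells from each band under phase contrast and green fluorescence. Even then only about half will be intact, so sort 10,000–15,000 events, plus an allowance for handling losses, and use them that day.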